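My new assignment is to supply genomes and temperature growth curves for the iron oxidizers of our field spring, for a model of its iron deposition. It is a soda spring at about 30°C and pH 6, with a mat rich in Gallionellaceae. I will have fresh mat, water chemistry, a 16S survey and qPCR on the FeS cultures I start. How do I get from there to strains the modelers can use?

The curves need pure strains, so everything rests on enrichment. Ordinary semisolid tubes would hand me over nine-tenths unwanted bacteria. Liquid covering an FeS-free shelf gives mostly Gallionellaceae, by a wide margin, when the inoculum is very dilute.

So I'll pour a plain 0.5% agarose base, set FeS agarose on just one side with the tube tilted, and add 4.0 mL of liquid formulated to match the spring. Each tube receives 100 µL of mat at 10^-4 to 10^-6. After 14 days at 30°C, qPCR on the shelf deposits picks the culture for three or four dilution series to 10^-7.

Is this certain to deliver? No. The enrichment advantage holds for springs like ours, but serial dilution is only a workable route to purity, and I could isolate a minor lineage while missing the dominant one. Its growth curve might then misrepresent the spring.

I'll start with shelf tubes, verify purity, and match each isolate against the survey, so the modelers know which population each genome and curve describes.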